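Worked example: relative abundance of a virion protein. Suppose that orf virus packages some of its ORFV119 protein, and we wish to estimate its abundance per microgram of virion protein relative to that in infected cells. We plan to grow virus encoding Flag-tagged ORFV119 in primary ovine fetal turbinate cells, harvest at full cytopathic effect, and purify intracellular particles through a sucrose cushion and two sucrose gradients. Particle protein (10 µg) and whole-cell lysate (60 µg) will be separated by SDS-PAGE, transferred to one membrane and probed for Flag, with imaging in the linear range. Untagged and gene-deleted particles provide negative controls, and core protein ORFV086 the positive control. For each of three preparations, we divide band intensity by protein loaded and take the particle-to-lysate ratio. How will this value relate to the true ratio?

Let's start with what this purification was built for. Sucrose banding of poxviruses was worked out largely on vaccinia, and it relies on particles being large, dense and sturdy enough to separate from cell debris. Orf particles have those properties too, so we have good reason to expect it to work.

We might still carry over cell material containing ORFV119, and our untagged and deleted controls wouldn't reveal that, because neither makes any Flag protein. So let's size it. If roughly 5% of our particle protein were ordinary lysate, it would contribute about 0.05 to the ratio. That matters if the true ratio is only a few hundredths, but it is minor near one. A larger error needs ORFV119 concentrated in debris that follows virions through a cushion and two gradients. That is possible, but nothing here points to it.

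Next, the blot was developed for proteins that dissolve in SDS, and it assumes equal signal per molecule in both lanes. Poxvirus particles are disulfide-crosslinked, but ordinary heating in reducing sample buffer opens them. We then detect the same denatured epitope on the same protein, on one membrane, within the linear range. The heavier lysate lane could transfer somewhat less efficiently, but we would expect only a modest bias.

Our value should therefore approximate the true ratio, within ordinary Western blot precision. Dividing by 10 and 60 µg corrects for loading, so equal bands would mean about sixfold more ORFV119 per microgram in particles than in infected cells.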